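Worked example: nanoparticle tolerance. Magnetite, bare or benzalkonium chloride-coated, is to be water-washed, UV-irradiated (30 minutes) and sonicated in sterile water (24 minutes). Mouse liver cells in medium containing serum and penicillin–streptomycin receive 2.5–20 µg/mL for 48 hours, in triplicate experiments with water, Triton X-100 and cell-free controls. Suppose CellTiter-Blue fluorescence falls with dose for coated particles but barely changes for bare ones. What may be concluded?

CellTiter-Blue reports the reduction of resazurin by living cells, so a falling signal means fewer or less active cells unless something else alters the reading. Magnetite absorbs light and could interfere with the dye, but it would have to do so much more strongly when coated. At no more than 20 µg/mL, with a nearly flat response to bare particles and cell-free controls to reveal direct effects, that is unlikely.

Ultraviolet light penetrates dark particles poorly, so some bacteria could survive. To explain the result, they would have to grow despite penicillin and streptomycin, escape notice for 48 hours and preferentially accompany the particles coated with an antiseptic. Bacteria also reduce resazurin, tending to raise fluorescence, and would show in cell-free wells containing particles. Contamination is therefore a poor explanation.

Benzalkonium chloride could also desorb during sonication or in the medium. It damages cells at roughly low microgram-per-millilitre concentrations, so release of around 5–10% of the particle mass could matter at the top dose. Washing and binding to serum reduce that exposure, although they do not exclude it. This bears on how the coated preparation causes harm, while leaving the comparison between the two preparations intact.

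The supported conclusion is that the coated preparation reduces the metabolic viability of these liver cells in a dose-dependent way over 48 hours, while bare magnetite is well tolerated by this measure up to 20 µg/mL. The coating is the likely cause, through membrane damage by the cationic surfactant and perhaps greater contact between particles and cells. Testing particle-free supernatant and matched free benzalkonium chloride would separate bound from released surfactant, and a membrane-leakage assay or cell count would distinguish death from slowed growth or metabolism.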